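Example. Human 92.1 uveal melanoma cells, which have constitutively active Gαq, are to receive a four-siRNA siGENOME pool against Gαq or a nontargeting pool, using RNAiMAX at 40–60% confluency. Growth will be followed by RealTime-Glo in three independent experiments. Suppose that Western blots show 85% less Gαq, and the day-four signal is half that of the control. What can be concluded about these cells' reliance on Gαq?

The first thing I would weigh is whether the pool slows growth by silencing something besides Gαq. Your blot confirms the intended knockdown but cannot exclude this, and a nontargeting pool has different seed sequences. To overturn the interpretation, though, unintended silencing would have to explain most of a twofold difference. Pooling lowers the dose of each seed, and losing 85% of a constitutively active driver of PKC, MAPK and YAP signalling is ample reason for slower growth. An off-target contribution is possible, but it is unlikely to be the main cause.

The readout also deserves a look. RealTime-Glo works most simply in unpigmented, subconfluent cells with a steady reducing capacity per cell. Your cells can make melanin, which absorbs the luciferase's blue light, and losing Gαq could alter their pigmentation and metabolism. However, the light is generated in the medium, largely above a thin cell layer, so absorbing half of it would take a striking increase in pigment. Lower metabolism per cell could contribute more, which means that half the signal need not be exactly half the cells, but it would probably accompany the growth arrest itself.

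Finally, cultures starting at 40–60% confluency may crowd or deplete the substrate by day four. That would limit the faster-growing controls first and make you underestimate the effect. Your earlier readings will show whether the control curve flattened.

You can reasonably conclude that 92.1 cells depend substantially on Gαq for normal growth in culture. The remaining signal does not demonstrate independence, since some protein persists, knockdown takes time and arrested cells still generate signal. The result does not distinguish slower division from death, or strictly separate mutant from wild-type Gαq, although the active mutant is the likely source of the dependence. Individual siRNAs or an siRNA-resistant rescue would strengthen the attribution further.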